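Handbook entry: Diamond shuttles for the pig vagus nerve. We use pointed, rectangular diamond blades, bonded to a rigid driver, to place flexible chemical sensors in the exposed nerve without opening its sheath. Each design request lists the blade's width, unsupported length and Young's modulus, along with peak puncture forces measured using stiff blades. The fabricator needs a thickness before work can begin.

1. Model the tip as free (effective length factor K = 2), because it can slide on the tough, curved sheath, and the nerve can roll even after it catches.

2. Calculate thickness as [12F(KL)²/(π²Ew)]^(1/3), using puncture force F, length L, modulus E and width w. Expect twice the usual pinned-tip (K = 0.7) answer.

3. Reject thinner blades even if they show a severalfold pinned margin, since pinning can overstate capacity eightfold.

4. Update F for the new thickness, recalculate, and add a margin, because K = 2 does not cover force scatter or fabrication error.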